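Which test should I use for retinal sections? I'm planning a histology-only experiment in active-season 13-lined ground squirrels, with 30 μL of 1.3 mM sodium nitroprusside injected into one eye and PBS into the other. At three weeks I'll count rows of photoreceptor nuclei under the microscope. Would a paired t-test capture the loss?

It could miss much of it. Expect damage in around half your PBS eyes too, sometimes matching the treated side. The pathway is unresolved, but subtracting one injured retina from another understates loss whichever instrument you use.

Randomize additional squirrels to vehicle only, and compare your nitroprusside eyes and their fellow eyes separately against those animals. Sample several matched regions, because degeneration is patchy. Sections cannot supply a baseline, so add optical coherence tomography of both eyes before injection and before collection. Make the comparison between groups your primary test.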